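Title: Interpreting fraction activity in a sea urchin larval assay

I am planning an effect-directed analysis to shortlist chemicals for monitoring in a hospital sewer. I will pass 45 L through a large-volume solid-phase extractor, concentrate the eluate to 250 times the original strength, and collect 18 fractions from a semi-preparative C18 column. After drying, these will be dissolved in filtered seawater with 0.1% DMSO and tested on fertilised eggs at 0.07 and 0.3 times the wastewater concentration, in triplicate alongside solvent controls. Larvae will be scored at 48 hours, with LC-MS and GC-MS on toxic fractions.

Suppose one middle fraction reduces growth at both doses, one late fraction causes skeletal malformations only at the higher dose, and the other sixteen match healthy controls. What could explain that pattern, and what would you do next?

I picture an embryo sitting in one fraction for two days. It cleaves, hatches, gastrulates and then builds the calcite rods that extend its arms. A chemical that slows metabolism or division leaves it small, while one that disturbs skeletal cells or their patterning leaves it misshapen. Could the malformations simply be delay, frozen at 48 hours? Short rods could be, but crossed, bent or extra rods could not, so I would record those separately. General handling stress seems unlikely, because embryos in sixteen other fractions go through the same steps and stay healthy.

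I also wonder whether the embryo is meeting something from the extractor, solvents or column, which a solvent control would miss. Those sixteen fractions argue against widespread contamination, although a single contaminant could elute in one window. But each millilitre at the higher dose contains only 0.3 mL's worth of the 45 L sample. As a rough illustration, 100 µg of contaminant in the whole extract would expose the embryo to about 0.7 µg/L. It would take heavy contamination or unusual potency to matter, making hospital sewage the much likelier source. A procedural blank is still useful, mainly to keep background peaks off the mass spectrometry shortlist.

My reading is that the wastewater contains at least two separable toxic components, each possibly a mixture. The middle fraction holds moderately polar material that inhibits growth even at about fourteenfold dilution. The late one holds more hydrophobic material that disturbs the skeleton, with a threshold between 0.07 and 0.3 times wastewater strength. The others are inactive only at these doses.

Next I would run full dilution series of both fractions, the parent extract and the recombined fractions to see how much toxicity these two explain. I would prioritise peaks enriched over neighbouring fractions and the blank, subfractionating if necessary, and shortlist compounds whose authentic standards reproduce the effects at the measured concentrations.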